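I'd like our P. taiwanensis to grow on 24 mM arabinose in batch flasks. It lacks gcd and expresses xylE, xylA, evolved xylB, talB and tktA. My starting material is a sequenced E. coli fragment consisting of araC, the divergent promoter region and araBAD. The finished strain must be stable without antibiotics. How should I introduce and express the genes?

Many people would worry about Pseudomonas oxidising the sugar in its periplasm, but your gcd deletion removes the enzyme responsible.

My own question about any transplanted pathway is whether it oversupplies a step, since that can reduce growth. In your background, the E. coli transporter AraE can cause long, erratic lags even from one natively regulated copy, probably because too much is made. Labs report mixed outcomes, so those using it should compare strains with and without it. But araE lies elsewhere on the E. coli chromosome, and your fragment encodes only the regulator and three enzymes. There is nothing to trim.

Take the standard route, then. Integrate the whole fragment in single copy, for example with mini-Tn7, keeping its promoters as they are. Existing uptake can support good growth at your concentration. Confirm the insertion and measure growth on arabinose as you normally would.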